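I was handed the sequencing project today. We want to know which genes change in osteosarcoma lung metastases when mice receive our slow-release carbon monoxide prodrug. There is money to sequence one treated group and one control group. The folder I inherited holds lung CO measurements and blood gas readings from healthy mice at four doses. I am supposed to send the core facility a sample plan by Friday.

The expression data will only help if I sequence a regimen that works. Can the folder tell me which one does? I don't think so. The lung assay includes a large native CO pool, and an active dose could be lost in its scatter. If I go up until the reading moves, I might end up sequencing the effects of overdosing. The carboxyhemoglobin values belong with my safety checks.

So Friday's plan has to start with a pilot. I'll take about six tumor-bearing mice per group for three weeks, give each dose its own CO-depleted control, and run split and single doses together at the same weekly total.

From weekly images I'll fit log(signal) = a + b×day + c×treatment + d×day×treatment, using generalized estimating equations clustered by mouse. I'm committing now to the lowest tolerated dose with d of −0.03 per day or steeper and a 95% interval entirely below zero. If histology agrees, that regimen and its depleted control get sequenced. Lung CO goes in a descriptive table.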